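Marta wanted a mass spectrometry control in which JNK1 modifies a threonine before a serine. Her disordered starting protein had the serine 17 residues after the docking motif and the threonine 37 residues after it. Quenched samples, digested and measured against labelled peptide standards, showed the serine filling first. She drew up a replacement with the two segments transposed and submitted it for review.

Moving the desired first site closer is the usual approach, but it carries the slow sequence along. About 13 to 43 residues downstream, JNK1 order depends mostly on flanks and acceptor, with serine beating threonine. Position matters chiefly upstream, where sites are strongly suppressed. Marta should keep both sites downstream, match their flanks and put serine wherever she needs the first phosphate. If threonine must lead, it needs substantially better flanks. Findings vary between labs, so she should compare time courses from the segment swap and an acceptor-only swap.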